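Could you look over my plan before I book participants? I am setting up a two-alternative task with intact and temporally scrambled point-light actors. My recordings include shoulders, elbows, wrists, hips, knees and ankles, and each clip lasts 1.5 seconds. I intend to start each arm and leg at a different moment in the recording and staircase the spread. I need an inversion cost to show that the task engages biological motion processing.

A quick run of that design would probably suggest, wrongly, that your observers are not processing biological motion. Shifting complete limbs gives nearly equal upright and inverted thresholds. The likely reason is that both alternatives still look human, so turning them over harms both alike.

Put the timing errors inside the limbs instead. Remove the head and pick three limbs at random for every figure. Take the scrambled clip from an independently chosen segment. At strength k, draw three offsets between −0.75k and +0.75k seconds. Give one to each joint of the first limb, then deal the same three afresh to each remaining limb.

Show half the trajectories at once, with dots reassigned asynchronously after about 120 milliseconds. Staircase each orientation separately, flipping both alternatives on inverted trials. Each person's inverted threshold at 75 percent correct should be around twice their upright one.

Keep your original scheme as a control, with one of the three offsets per limb. This contrast is untested for lone actors, walking and continuously visible dots, so pilot both versions if you use those.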